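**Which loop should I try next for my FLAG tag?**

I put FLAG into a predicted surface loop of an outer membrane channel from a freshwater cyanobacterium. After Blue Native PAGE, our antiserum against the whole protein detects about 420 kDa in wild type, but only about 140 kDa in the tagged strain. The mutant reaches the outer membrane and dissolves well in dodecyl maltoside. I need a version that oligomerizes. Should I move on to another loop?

The natural first move is to reclone, but you could be discarding a working construct. Antibody binding can change with assembly state, so a strong 140 kDa signal does not prove that your serum would reveal the mutant's large complex.

Split one extract between two native blots, and develop one with serum and the other with anti-FLAG. Load untagged cells and, if available, a knockout and a functional construct tagged elsewhere. Optimize each antibody concentration under native conditions and compare exposures. A specific 420 kDa band on either blot means that some oligomer forms.

Anti-FLAG can also miss it, so measure activity regardless. Look for wild-type conductance among at least 100 insertions in three or more planar bilayers, using a knockout control for crude fractions, and test transport or complementation in cells. Activity without the band could reflect a hidden, rare, or detergent-sensitive oligomer, or a smaller form that conducts.

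I would blame assembly or stability only if both probes show just the smaller forms and activity is correspondingly altered.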